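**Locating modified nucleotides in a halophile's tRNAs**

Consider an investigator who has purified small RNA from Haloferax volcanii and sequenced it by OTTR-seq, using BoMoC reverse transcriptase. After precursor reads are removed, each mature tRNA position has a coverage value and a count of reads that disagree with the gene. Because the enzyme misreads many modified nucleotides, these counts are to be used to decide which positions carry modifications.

Let the reference base set the threshold. A high-confidence call requires misincorporation above 10% at G or C, or above 5% at A or U. It also requires adjusted p < 0.05 against that base's 75th percentile rate.

A flat 5% threshold is too permissive because apparently unmodified G and C often exceed it and, with deep coverage, reach significance too. Retain significant sites below their threshold as moderate-confidence candidates. These values are empirical, so plot each base's rates and raise any threshold that much of its background exceeds.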